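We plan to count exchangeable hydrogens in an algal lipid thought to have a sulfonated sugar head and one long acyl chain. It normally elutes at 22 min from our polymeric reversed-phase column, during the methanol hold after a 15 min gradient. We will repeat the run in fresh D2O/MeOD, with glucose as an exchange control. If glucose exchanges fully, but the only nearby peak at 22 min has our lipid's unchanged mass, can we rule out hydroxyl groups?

Poor exchange would be the obvious objection, but fully exchanged glucose would answer it. I am more concerned that you would identify a peak by its position after changing solvent, in a region where the eluent is constant. Positions that hold well during a steep gradient can fail there, probably because the gradient was disguising differences between the solvents. The underlying cause is unknown.

Your lipid could move away while an isobaric compound remains near 22 min. You would then assign that compound's hydrogen count to the lipid, and discard a correct sugar structure. So that result alone would not exclude hydroxyls.

Surfactants with a polar head and long apolar tail can shift from the hold to near the gradient's end in D2O/MeOD, becoming sharper and eluting up to about 10 min sooner. Your lipid has that architecture, but the evidence comes from other compounds on one C18 phase, so treat this as a possibility.

Acquire and search from 13 min to beyond 22 min, beginning with 15 to 18 min. For each plausible count of n exchangeable hydrogens, list the normal anion mass plus (n−1) × 1.00628. Run a related single-chain lipid standard in both eluents to learn whether it moves, and require corresponding fragments before accepting any partner.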